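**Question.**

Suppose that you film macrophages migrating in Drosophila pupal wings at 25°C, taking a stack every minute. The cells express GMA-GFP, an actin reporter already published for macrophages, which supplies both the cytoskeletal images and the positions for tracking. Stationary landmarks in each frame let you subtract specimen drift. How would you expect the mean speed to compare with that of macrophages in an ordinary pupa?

**Model answer.** Drift is the obvious concern, but the landmarks allow it to be removed. More important is that every measured cell contains a label attached to the machinery under study. Such labels can alter the work that machinery does, leaving no untouched group to reveal the change. For example, a sensitive calcium indicator, strongly expressed in certain mouse hippocampal neurons, makes those neurons more excitable and can cause seizures that occasional checks miss.

Here the label binds the actin that drives crawling. I would suspect a low speed, which could be mistaken for the natural one, although neither the direction nor the size is certain for macrophages.

My grounds come from pupal fat body cells with Lsp2-Gal4. There, Utrophin-GFP slows migration and visibly distorts actin, whereas GMA-GFP shifts speed, apparently downwards, without those distortions and despite earlier use in the same cells. LifeAct-GFP has no significant effect and is the first choice. Neither attractive images nor precedent therefore validates a reporter.

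I would track nuclear mCherry in macrophages expressing GMA-GFP, LifeAct-GFP or neither, starting with about 20 pupae each and matching driver, region and frame interval. I would accept a reporter only if its speed bias were small and its actin dynamics normal.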